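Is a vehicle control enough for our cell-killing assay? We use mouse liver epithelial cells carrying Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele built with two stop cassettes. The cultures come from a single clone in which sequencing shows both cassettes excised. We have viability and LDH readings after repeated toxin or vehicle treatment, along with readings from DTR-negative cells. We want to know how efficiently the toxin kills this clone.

Yes, your controls answer that question. A control with only the broad driver and DTR matters when an abundant lineage retains one possibly leaky stop, since repeated toxin can then injure cells outside the intended subset. Your clone has lost both stops, so every cell is an intended target and no such population exists. Divide background-subtracted viability at each dose by the matching vehicle value, fit the dose-response curve, and use LDH as supporting evidence. The DTR-negative cells will show whether killing depends on the receptor.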